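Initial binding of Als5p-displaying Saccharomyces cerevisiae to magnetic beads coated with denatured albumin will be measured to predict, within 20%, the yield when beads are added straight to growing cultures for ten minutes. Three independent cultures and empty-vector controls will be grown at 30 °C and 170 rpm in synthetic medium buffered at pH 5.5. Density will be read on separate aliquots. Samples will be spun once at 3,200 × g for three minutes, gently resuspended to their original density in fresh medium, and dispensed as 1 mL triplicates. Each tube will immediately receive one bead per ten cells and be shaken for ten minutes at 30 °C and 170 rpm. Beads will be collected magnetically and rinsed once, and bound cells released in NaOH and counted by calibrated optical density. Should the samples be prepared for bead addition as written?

The number I want belongs to cells that meet beads while still in their growing culture, so the samples need to be about as sticky as those cells. Temperature, shaking speed and binding time raise no obvious mismatch. Fresh medium could alter protein charge if the culture had acidified, but buffering at pH 5.5 should keep that small, and ten minutes allows little growth or new adhesin synthesis. Density is read on separate aliquots, so any vigorous mixing for that reading never touches the assayed cells.

The spin does touch them. Three minutes at 3,200 × g will not harm yeast viability, but it packs the cells together, and Als5p binds cells to one another as well as to albumin. It also responds to force: pulling exposes an amyloid-forming segment that clusters the adhesins and strengthens binding. Even gentle resuspension must either pull those contacts apart, possibly activating the protein, or leave clumps behind. With beads added immediately, neither effect has much time to fade.

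What would that do to the yield? With ten cells per bead, there are cells to spare, and a bead that catches a clump or a stickier cell can bring several more through the rinse. NaOH would release them all, and the optical density would faithfully report an inflated harvest. Empty-vector cells lack the adhesin, so their background would stay low. All three cultures get the same spin, so they could agree closely while overpredicting binding in an untouched flask.

I cannot be sure the bias would exceed 20%, since shaking at 170 rpm may already activate some Als5p. But five cells per bead instead of four would be enough. And the spin gains me nothing, because the cells return to their original density, having lost the very medium in which I want to predict binding.

I would omit the spin and medium change, transfer 1 mL samples straight from each shaking culture with a wide-bore tip, without vortexing, and add the beads at once.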